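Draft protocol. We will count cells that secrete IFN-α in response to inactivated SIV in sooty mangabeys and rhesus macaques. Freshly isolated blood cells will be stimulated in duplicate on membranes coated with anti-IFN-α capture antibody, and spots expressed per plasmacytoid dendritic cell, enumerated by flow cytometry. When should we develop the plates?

Comments. Unequal dendritic cell abundance won't mislead you, because you divide by it.

A single endpoint is risky when early evidence can disappear. In stem cell screens, the cells that differentiate most strongly are outgrown before a late harvest. Likewise, mangabey IFN-α surges by two hours and subsides sooner than in macaques, so intracellular staining needs brefeldin A at about two hours to stop it escaping.

That failure requires the product to be lost. Your membrane binds it from the outset, and a spot remains after its cell falls silent. The ordinary overnight incubation will do.

1. Plate the cells with virus, including unstimulated wells.
2. Incubate undisturbed for about eighteen hours, without brefeldin A.
3. Develop once, subtract background and count spots per dendritic cell.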